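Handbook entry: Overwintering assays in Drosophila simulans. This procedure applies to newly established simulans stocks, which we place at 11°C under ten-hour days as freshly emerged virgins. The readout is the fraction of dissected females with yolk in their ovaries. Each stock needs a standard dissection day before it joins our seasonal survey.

1. Run a pilot at weeks 0, 1, 2, 3, 4, 6 and 9. In melanogaster, yolk appears early in roughly half of females, becomes scarcest around week 3, and returns without warming, so waiting longer can miss arrest.
2. Score four independent groups of ten per date for any chamber at stage 8 or beyond, so that dates are comparable.
3. Adopt each stock's lowest point as its dissection day, because backgrounds can differ.
4. If no dip appears, report the whole curve. The melanogaster pattern may not apply to simulans.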